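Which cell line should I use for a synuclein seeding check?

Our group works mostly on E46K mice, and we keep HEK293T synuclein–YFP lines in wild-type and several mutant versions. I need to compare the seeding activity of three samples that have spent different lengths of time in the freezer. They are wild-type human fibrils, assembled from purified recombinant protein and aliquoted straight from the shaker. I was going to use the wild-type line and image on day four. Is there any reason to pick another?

The wild-type line is fine. A matching reporter becomes a risk when the seeds come out of brain, where they may have acquired a fold that grows too slowly to persist in dividing cells. For example, extracts from E46K mice given E46K fibrils call for an E46K,A53T reporter. Your material has never been in an animal, and recombinant wild-type fibrils readily seed the wild-type reporter, so you have no need for extra mutations.

Thaw and sonicate all three samples identically, because fragment size affects seeding. Make a dilution series of each at matched protein concentrations, and deliver them with the same amount of transfection reagent. Put vehicle-only and monomer wells on the same plate, along with fresh fibrils if you have some.

On day four, divide total aggregate fluorescence by cell count and compare the curves below saturation. Repeat on another day with new aliquots. If one sample consistently needs more protein to give the same signal, you can conclude that it has less seeding activity in this assay.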